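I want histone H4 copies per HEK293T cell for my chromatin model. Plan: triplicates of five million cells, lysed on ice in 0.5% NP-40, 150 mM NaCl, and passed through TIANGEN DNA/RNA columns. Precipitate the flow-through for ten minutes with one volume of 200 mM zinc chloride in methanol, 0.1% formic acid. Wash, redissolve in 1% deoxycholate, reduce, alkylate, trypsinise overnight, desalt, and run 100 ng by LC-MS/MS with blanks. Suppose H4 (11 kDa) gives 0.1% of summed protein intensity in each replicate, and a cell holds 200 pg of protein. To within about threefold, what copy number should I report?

I'll start with the arithmetic: 0.1% of 200 pg is 0.2 pg, which at 11 kDa is about 11 million molecules. That only counts copies per cell if H4 reaches the digest about as efficiently as the average protein.

So I follow an H4 molecule through the preparation. It starts inside a nucleosome, wrapped in DNA. During the minutes on ice, NP-40 opens the plasma membrane and releases soluble proteins, but 150 mM NaCl leaves the nucleosome intact. Freeing H4 would take something like 2 M salt, acid or a strong denaturant. If the lysate is cleared, H4 pellets with the nuclei. Otherwise, it arrives as chromatin at a column meant to capture DNA. A chaotropic binding buffer could release some, but none is specified. The zinc precipitation and digestion then sample mainly soluble proteins, including the small free histone pool and whatever chromatin leaked through. Every replicate would suffer the same loss, and blanks would not reveal it.

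Would that loss exceed threefold? I can check against the DNA. A roughly triploid HEK293T cell has about 9 to 10 billion base pairs before replication. With one nucleosome per 200 base pairs and two H4 molecules in each, it needs roughly 90 to 100 million copies, and somewhat more averaged over a growing culture. That is about 2 pg, or 1% of cell protein. The measured share is about tenfold lower and would package only a tenth of the genome. H4's modified, very short tryptic peptides could bias its intensity, but it also yields several readily detected core peptides, so I think extraction loss is the main cause.

I would not report 11 million. For the model, I would use roughly 100 million H4 copies per cell, labelled as an estimate from DNA content. To measure it, I would lyse whole cells in hot SDS, shear or digest the DNA, and clean up and trypsinise the entire lysate without the nucleic acid columns.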